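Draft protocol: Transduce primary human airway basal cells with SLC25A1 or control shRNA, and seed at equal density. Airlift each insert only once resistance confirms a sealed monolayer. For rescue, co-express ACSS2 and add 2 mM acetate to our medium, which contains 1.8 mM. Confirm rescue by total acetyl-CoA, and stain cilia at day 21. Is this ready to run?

Comments: Poor confluence often spoils differentiation, but your resistance check guards against it. The weak point is accepting a replacement supply on the strength of its amount. Two enzymes making the same substance probably stock different pools, so one may not cover for the other.

Here you would call cultures rescued while their citrate-ACLY supply remained low. In such cells, ACSS2 with acetate makes ciliation worse even as acetyl-CoA climbs. Revise before starting:

1. Make the rescue arm SLC13A5 plus citrate, with a transporter-only control. Confirm that intracellular citrate increases, and expect partial recovery.
2. Keep ACSS2 as a separate test of source, varying enzyme and acetate independently under both shRNAs.
3. Don't treat your medium as acetate-free, because 1.8 mM may already be saturating.
4. Define rescue by FOXJ1 promoter accessibility around day 2, and by ciliated area and FOXJ1 mRNA at day 21.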